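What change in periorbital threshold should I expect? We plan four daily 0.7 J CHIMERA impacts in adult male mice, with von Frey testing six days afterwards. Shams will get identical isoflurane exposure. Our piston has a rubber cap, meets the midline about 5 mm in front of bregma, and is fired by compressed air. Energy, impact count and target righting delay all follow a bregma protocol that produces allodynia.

Repeated anaesthesia is the obvious worry, but your matched shams account for it. Look instead at what your forecast carries over: a result obtained at one location is being applied to another because the doses agree. That can fail when different responses to the same insult have different dependence on location.

For you, loss of consciousness should carry over, while facial sensitization probably won't. Using the other protocol's figure would greatly overpredict your effect, and you might blame the filaments or the tester for the shortfall.

Expect righting to be delayed by roughly a minute, with thresholds close to sham. Under these conditions, bregma impacts lower thresholds by something approaching a gram, but impacts 5 mm forward do very little, despite the matching righting delay. Nearby innervated sutures and vessels, or different head motion, may be responsible, though this is untested. The evidence is sparse, and doesn't exclude small changes or pain at other times.

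If you need allodynia, reposition the head so that the piston is centred over bregma, and confirm it with ink. If you need the forward site, add a bregma group at the same energy as your positive control.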